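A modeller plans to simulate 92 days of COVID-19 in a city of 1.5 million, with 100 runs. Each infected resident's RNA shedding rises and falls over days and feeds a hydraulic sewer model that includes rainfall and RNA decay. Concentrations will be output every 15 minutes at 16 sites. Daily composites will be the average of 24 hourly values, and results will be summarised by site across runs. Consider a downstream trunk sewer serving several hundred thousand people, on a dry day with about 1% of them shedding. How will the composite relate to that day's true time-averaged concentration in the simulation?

Averaging hourly samples is an approach built for bulk sewage constituents, such as ammonium or organic load, that come from many people and vary smoothly. It relies on concentration changing little between samples, or at least on no short pulse carrying much of the day's total. It fails for a rare substance discharged in a few flushes near the sampler, so it is fair to ask whether hourly values could miss spikes or dips in your viral RNA.

Here, 1% of several hundred thousand people means several thousand shedders. Their modelled shedding changes over days, and their contributions reach the trunk after many different travel times, with mixing along the way. Even if you represented individual toilet visits, there would be roughly hundreds per hour, spread out and overlapping by the time they arrived. Unequal shedding reduces the effective number of contributors, but to bias the composite badly, a few people would have to dominate the load and their pulses would have to stay much shorter than an hour. That is plausible just outside a building, but unlikely in this trunk. A dry day also has no storm front to cause abrupt dilution.

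The remaining variation is mainly the daily cycle in flow and load, plus a slow epidemic trend. Twenty-four evenly spaced values capture such a cycle well. Decay lowers the concentration, but it affects the composite and the true average alike. The lack of flow weighting is also no problem, because your target is the time average.

The composite should therefore closely match that day's true time-averaged concentration, roughly within a few percent and probably better, with no meaningful systematic bias. You can confirm this by comparing it with the mean of the 96 quarter-hourly outputs within each run, but hourly sampling is adequate for this site and day.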